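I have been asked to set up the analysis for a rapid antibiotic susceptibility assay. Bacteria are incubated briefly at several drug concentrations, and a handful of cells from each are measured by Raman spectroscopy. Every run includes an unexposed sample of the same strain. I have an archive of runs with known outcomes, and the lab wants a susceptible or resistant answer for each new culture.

The design I want is a nonlinear decision for each cell, followed by a majority vote. With so few noisy spectra, pooling them is attractive, but that assumes the cells move together. Close to the inhibitory concentration, susceptible cells may head opposite ways along one spectral pattern while many stay where they were. Their mean would resemble the control and I would wrongly report resistance. A linear rule could capture just one of the two responding groups.

After background correction and normalisation, I'll express every cell as its spectrum minus the control mean for its strain and day. Each drug gets its own radial-kernel support vector machine, trained on susceptible strains, with unexposed cells as "no effect" and inhibitory doses as "effect". An "effect" majority at the susceptible breakpoint means susceptible. A "no effect" majority at the resistant breakpoint means resistant.

I still need to choose the cell count, which I can do by subsampling treated and control cells. Since the evidence extends only to a few E. coli strains, I'll hold out entire days and strains and score simple averaging alongside.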